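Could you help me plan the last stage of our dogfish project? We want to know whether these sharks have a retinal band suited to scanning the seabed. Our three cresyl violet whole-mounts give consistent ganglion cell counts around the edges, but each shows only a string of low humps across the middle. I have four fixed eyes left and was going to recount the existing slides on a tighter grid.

Hold off on recounting, because tighter grids cannot recover unstained cells. Vitreous stuck across the middle could be hiding half to two thirds of a continuous band's peak in every mount while sparing the edges.

First, compare stain intensity in and between the humps with the edges. If the middle is paler, mount a spare retina, gently removing all vitreous and rechecking the meridian before staining. Map it only once staining is even. My explanation is an inference, so accept the humps if they persist in clean retinas, separated by dark, widely spaced cells.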